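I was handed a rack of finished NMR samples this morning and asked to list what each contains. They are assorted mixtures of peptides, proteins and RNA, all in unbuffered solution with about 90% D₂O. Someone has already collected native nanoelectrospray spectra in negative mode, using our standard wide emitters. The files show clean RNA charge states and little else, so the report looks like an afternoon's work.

Writing "RNA only" could omit peptides and proteins that are really there. Heavy water can bury their negative ions, probably under sodium adducts, yet leave RNA and extremely acidic proteins looking healthy. Good RNA peaks therefore give me no assurance. What I need first is an H₂O counterpart of each mixture, matched in concentration, emitter and tuning, to see what reappears. For irreplaceable samples, I'll try roughly 1 µm openings, ammonium acetate or source activation to regain some signal. The evidence spans few molecules, so I'll check each mixture separately.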